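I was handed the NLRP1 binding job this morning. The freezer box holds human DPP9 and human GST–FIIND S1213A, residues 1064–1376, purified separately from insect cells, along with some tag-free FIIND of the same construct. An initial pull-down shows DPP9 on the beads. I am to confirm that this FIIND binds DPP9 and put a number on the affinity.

The S1213A substitution stands out, because it removes the serine needed for autocleavage. This FIIND is a single uncleavable chain, and the affinity I have been asked for is a binary one.

I would worry if someone expected cleavable FIIND to generate the ternary complex. Its halves stay together, so UPA must then be expressed separately, and a pull-down can look successful without it. Here nothing depends on UPA release. Uncleavable FIIND still binds DPP9, so ordinary binding assays answer the question, and I need no extra construct.

First, I will run SDS–PAGE to confirm that the FIIND is one band. I will gel-filter each protein into the same buffer, keep monomeric tag-free FIIND and dimeric DPP9, and measure their concentrations by absorbance.

Second, I will repeat the pull-down beside GST-only and empty-bead controls. I will keep washes short and identical, since a rapidly exchanging partner is easily washed away. Enrichment over both controls will count as binding.

Third, I will immobilize DPP9 for surface plasmon resonance and inject tag-free FIIND, avoiding avidity from GST dimers. I expect a Kd of a few micromolar, so a twofold series from about 0.1 to 50 µM should bracket it. I will include a reference surface and buffer blanks.

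Fourth, I will fit the corrected plateau responses to R = Rmax × F/(Kd + F), where F is the injected FIIND concentration. I will check that the curve approaches saturation and that the signal returns to baseline between injections.

Finally, I will repeat the titration with fresh protein. Labs do not all agree about this system, so the expected affinity only guides my concentration range, and my own curves must establish it. I will report the result, with its uncertainty, as the binary Kd for FIIND S1213A.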